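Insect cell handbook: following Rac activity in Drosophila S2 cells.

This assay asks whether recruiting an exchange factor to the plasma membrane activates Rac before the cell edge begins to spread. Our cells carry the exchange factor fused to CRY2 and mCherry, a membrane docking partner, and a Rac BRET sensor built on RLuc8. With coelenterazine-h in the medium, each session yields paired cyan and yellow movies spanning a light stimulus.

1. **Set the stimulus to 490 nm for 100 ms, delivered once.** Use a narrow filter that rejects light near 440 nm. This is the most important setting. CRY2 absorbs best around 450 nm, but a few seconds of light in that region can depress RLuc8/coelenterazine-h output for up to about two minutes. The yellow/cyan ratio then climbs as though Rac had switched on. CRY2 can still respond at 490 nm.

2. **Locate cells by their red fluorescence.** Focusing with blue light would recruit the exchange factor before you have a baseline.

3. **Find the smallest dose that reliably moves mCherry to the membrane.** Begin around 55 µW/cm² and log irradiance multiplied by duration. Visible recruitment shows that the actuator works, whatever the sensor reports.

4. **Flash cells that have the sensor but lack CRY2.** Include substrate, match the pulse exactly, and require a level ratio. A dish left in darkness cannot test what light does to the reporter. These settings come from HeLa cells and are not a proven optimum, so do not assume that they transfer to fly cells.

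5. **Read the two movies separately before dividing them.** Losing fractions c of cyan and y of yellow changes the ratio by a factor of (1 − y)/(1 − c). Hypothetical losses of 20% and 10% would produce a false rise of 12.5%. Be wary of a sharp cyan drop that recovers, but let step 4 settle its cause, because increased energy transfer also takes light from cyan.

6. **If a construct needs light near 440 nm, keep the exposure minimal.** Measure how long the control takes to recover and omit those frames. A short, dim pulse may cause no trouble, but check it.

7. **Revalidate whenever the luciferase, substrate, or photoreceptor changes.** Their sensitivity to light may differ.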